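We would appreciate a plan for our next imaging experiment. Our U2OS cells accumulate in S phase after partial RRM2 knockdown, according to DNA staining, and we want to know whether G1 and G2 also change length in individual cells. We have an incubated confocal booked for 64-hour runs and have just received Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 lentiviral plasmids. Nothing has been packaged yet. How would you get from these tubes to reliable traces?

Your most important decision is to leave H1-Maroon1 out. Using the plasmids as supplied and sorting on that constant signal is convenient, but stable lentiviral expression can compromise U2OS proliferation, altering the very durations you want. It shows mitotic condensation, and the other three reporters cover interphase.

1. Locate the EcoRI sites on your SLBP plasmid map and digest to release H1-Maroon1. Recover the backbone from a gel, ligate it closed and sequence across the join.
2. Since no constant color remains, put SV40-driven resistance cassettes into the MluI sites. Give the SLBP vector neomycin resistance and its partner hygromycin resistance.
3. Make each virus separately and apply both. Select for four to seven days, with 200 µg/mL G418 and 150 µg/mL hygromycin as starting doses to refine by kill curves.
4. Wait at least 48 hours after passaging, then sort unsynchronized cells along the cycling path on a Geminin-versus-SLBP plot colored by Cdt1. G1 has low Geminin, moderate SLBP and modest Cdt1. Geminin climbs through S and peaks in G2, while SLBP declines toward mitosis.
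5. Keep Geminin-low cells with extreme Cdt1 and SLBP outside the gate. They look like excellent G1 expressers but often divide late or never. To place the boundary, stain a sister culture and look for low Ki67, high p21 and large nuclei.
6. Bank early passages, and switch to freshly thawed, re-sorted cells within a month.
7. Find nuclei on a merge of all three channels and subtract background from a ring around each. Review divisions by eye, because nuclei can be missed during cytokinesis.

Before any knockdown, confirm parental-like growth, validate the gates against DNA staining and record a complete 64-hour pilot. Evidence against the fusion is limited to stable U2OS expression, and the defect's size and cause are uncertain. If you later need a chromatin marker, compare lines with and without it.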